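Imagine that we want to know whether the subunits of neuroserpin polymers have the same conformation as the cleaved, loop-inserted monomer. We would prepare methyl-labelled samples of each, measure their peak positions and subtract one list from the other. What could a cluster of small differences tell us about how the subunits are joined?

For any methyl, we measure Δδ = δ(polymer) − δ(reference). Adding and subtracting the shift of a monomer cut at the canonical bond gives

Δδ = [δ(polymer) − δ(P1–P1′ monomer)] + [δ(P1–P1′ monomer) − δ(reference)].

The second bracket involves no polymer at all. Choosing a protease merely for its yield can leave that term in the data, whereas cutting the reference at P1–P1′ makes it zero.

For small heat-induced antitrypsin polymers, that term dominates. Cleavage at P5–P4 by Glu-C contributes up to a few tenths of a ppm around the base of sheet A, while chymotrypsin's P1–P1′ product leaves almost no difference from polymer.

The same benefit is unproven in neuroserpin, so a canonical cut is our starting point. We choose a protease suited to neuroserpin's loop, tolerate any loss as covalent complex, purify the monomer and confirm the cut by mass spectrometry. We then check the overlay with polymer at identical buffer and temperature, since the algebra does not guarantee a match. Only differences remaining against that monomer go forward as candidates for linkage effects.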